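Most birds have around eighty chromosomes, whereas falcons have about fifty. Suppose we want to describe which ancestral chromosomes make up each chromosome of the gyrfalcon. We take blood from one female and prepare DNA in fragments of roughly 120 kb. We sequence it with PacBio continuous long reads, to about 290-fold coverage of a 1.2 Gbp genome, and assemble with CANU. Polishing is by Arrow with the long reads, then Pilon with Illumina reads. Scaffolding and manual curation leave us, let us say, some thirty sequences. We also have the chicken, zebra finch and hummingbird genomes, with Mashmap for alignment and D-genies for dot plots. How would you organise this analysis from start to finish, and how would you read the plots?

We align each gyrfalcon sequence to the three other genomes and read its ancestry from the ordered blocks it matches. We expect several falcon chromosomes to be mosaics of ancestral ones, including former microchromosomes.

We first check assembly size and gene completeness, and identify Z and W by their roughly halved read depth. We then mask repeats, run Mashmap against each reference and display the results in D-genies. A continuous diagonal indicates conserved order, and a reversed segment within it an inversion. One falcon sequence matching several reference chromosomes in succession suggests fusion, while one reference chromosome divided between falcon sequences suggests fission, provided the pieces are not simply unjoined scaffolds. Finally, we tabulate the blocks and their coordinates under chicken chromosome names.

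Could the assembler have manufactured the fusions? A false join would look the same on a plot, but with 290-fold long-read coverage and curation such errors should be rare, and we can confirm support at junctions from the reads already in hand. Moreover, going from about forty chromosome pairs to about twenty-five requires roughly fifteen net fusions, so composite chromosomes are what the karyotype predicts.

The three references tell us which lineage changed. Where they agree and the falcon differs, we assign the change to the falcon lineage. Where chicken alone differs, as with its fused chromosome 4, we do not count a falcon rearrangement.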